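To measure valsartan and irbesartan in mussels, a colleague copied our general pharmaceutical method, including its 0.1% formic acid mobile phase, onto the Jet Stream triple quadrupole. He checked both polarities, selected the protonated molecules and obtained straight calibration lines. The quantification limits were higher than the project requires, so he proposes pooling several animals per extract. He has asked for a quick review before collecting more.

Pooling may be unnecessary. A preference for positive mode does not make formic acid the best additive, and with this source, substituting 1 mM ammonium fluoride can increase most sartan signals by an order of magnitude. Negative-mode herbicides and perfluorinated acids barely change by comparison, so they are a poor guide.

He should compare mean areas from replicate 5–10 ng/mL standards in both eluents, rinsing the system between them and allowing for retention shifts. Since tenfold is only a provisional estimate, he should then redetermine his limits in mussel extract before deciding to pool.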